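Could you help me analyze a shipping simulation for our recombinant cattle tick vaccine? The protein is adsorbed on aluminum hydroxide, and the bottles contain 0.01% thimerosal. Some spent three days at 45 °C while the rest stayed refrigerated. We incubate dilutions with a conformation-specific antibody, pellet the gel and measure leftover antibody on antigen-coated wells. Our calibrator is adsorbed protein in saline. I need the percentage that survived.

Calibrate against your refrigerated bottles. Pelleting leaves thimerosal in the liquid you plate, where it may suppress maximum color and reshape the curve, so the saline calibrator could exaggerate survival.

Run identical dilutions of cold and heated vaccine side by side. Fit a four-parameter logistic to the cold series, then reuse its asymptotes and slope for the heated series, checking that they suit it. Survival is 100 × cold EC50/heated EC50.

This approach is unverified for your protein and adjuvant, so confirm that known dilutions return 80–120% of their expected values.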